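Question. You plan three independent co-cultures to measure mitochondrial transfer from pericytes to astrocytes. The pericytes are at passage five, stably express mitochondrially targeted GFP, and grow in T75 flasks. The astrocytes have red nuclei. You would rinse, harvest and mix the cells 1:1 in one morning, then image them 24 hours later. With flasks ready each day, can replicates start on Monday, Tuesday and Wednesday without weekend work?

Model answer. Mistaking donors for recipients is the obvious concern, but the red nuclei distinguish them.

The design infers an organelle's arrival from its label, which overstates transfer whenever the label can travel alone. Similarly, a marmoset's sperm can fluoresce without a detectable transgene, possibly because immune cells acquired from a littermate deposit the protein.

Same-day mixing causes such trouble when donors hold a diffusible label. MitoTracker-stained donors keep releasing dye that stains recipients, and so need about a day in dye-free medium. These donors instead make a protein that is imported into mitochondria and cannot diffuse across membranes. It needs no washout, so harvest and mix on Monday, Tuesday and Wednesday, and image each replicate the following morning.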